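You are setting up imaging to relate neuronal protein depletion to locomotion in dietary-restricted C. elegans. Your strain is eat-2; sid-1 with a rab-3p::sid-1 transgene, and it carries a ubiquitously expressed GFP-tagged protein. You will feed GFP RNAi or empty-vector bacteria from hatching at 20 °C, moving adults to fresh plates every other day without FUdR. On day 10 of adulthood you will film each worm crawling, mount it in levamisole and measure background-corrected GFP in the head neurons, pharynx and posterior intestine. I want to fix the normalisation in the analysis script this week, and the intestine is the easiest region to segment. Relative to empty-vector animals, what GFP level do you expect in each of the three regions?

Your strain should import silencing RNA only where the transgene supplies SID-1, so on paper the neurons lose GFP and the other two regions keep it. But you are feeding from hatching to day 10 of adulthood, roughly two weeks, and that tests the promoter's specificity severely.

In the neurons, eat-2 could lower the ingested dose, and a stable protein could linger after its message is gone. Both would matter after a day of feeding. With lifelong exposure, fresh plates and amplification of the silencing signal, I expect knockdown to be near its plateau. Omitting FUdR mainly creates a risk of imaging progeny, which your transfers address, and brief levamisole exposure should affect both groups alike.

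That same long exposure works against the intestine. Neuronal transgenes can be weakly expressed in the gut, particularly its posterior cells, and those cells meet ingested RNA first and at the highest dose. With a short exposure, a trace of SID-1 might do nothing visible. Over two weeks, it could admit enough RNA for substantial silencing, because the response need not be proportional to the amount of transporter. I cannot establish that your transgene leaks, but this is where a small leak would count most.

The pharynx is better protected. Its lumen is lined with cuticle, it responds relatively poorly to feeding RNAi, and there is less reason to expect stray SID-1 in its muscle. Aged intestine also has autofluorescent granules that ordinary background subtraction leaves behind, so real depletion there could look deceptively mild. Dividing by a partly silenced intestine would understate neuronal loss and could distort its relationship with crawling.

Relative to empty vector, I expect head neurons to be strongly reduced, the pharynx to stay near 100 percent, and the posterior intestine to be partly reduced. Write the script to normalise to pharyngeal muscle, masking out the nerve ring and pharyngeal neurons. In the first day 10 cohort, check that unnormalised pharyngeal intensity matches between treatments. I am fairly confident about the neurons and pharynx, and consider intestinal loss more likely than not.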